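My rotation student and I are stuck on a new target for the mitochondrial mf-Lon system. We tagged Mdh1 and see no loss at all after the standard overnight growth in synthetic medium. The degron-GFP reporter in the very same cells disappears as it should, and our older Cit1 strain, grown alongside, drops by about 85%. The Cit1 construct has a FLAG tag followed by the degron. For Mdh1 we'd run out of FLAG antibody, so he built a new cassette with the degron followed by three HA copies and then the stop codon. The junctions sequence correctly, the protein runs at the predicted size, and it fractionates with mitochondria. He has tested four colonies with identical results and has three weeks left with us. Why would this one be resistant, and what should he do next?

The degron is almost certainly masked by the HA tags. mf-Lon recognises it as a C-terminal signal, and it sits at the very end of your Cit1 construct but is internal in Mdh1. Loss of GFP in the same cells shows that the protease works, so screening more colonies will not help.

Have him rebuild it as Mdh1, three HA copies, the degron and an immediate stop codon, copying the linker and degron from the Cit1 cassette. In parallel, he should tag Mdh1 with the original FLAG cassette and borrow or order the antibody, since that route needs no cloning. Transform a strain with untagged MDH1 to avoid recombination with the existing tag, and sequence through the stop codon.

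Allow a week for construction and transformation, a second for verification and the first blot, and the third for a repeat. Test two or three clones with and without mf-Lon, with Cit1 alongside. The current strain makes a useful control for degron position in his rotation talk.

If the corrected version also resists, the tail may be poorly accessible in folded Mdh1, so try a flexible linker of about ten residues before the degron. Ordering those primers now would save him several days.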